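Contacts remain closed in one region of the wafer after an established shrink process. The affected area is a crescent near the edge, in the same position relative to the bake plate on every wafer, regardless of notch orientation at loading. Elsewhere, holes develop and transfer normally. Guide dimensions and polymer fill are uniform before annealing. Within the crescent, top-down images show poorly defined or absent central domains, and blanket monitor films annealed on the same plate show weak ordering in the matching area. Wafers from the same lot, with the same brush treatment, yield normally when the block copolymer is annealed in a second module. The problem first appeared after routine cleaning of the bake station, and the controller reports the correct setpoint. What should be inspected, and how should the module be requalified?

The crescent is most likely running cold because cleaning left the wafer lifted. The controller reads only its own sensor.

1. With the plate cool, look for debris, displaced proximity pins, high lift pins or a misplaced wafer guide. Clean or reseat them and check wafer centering.
2. Check lid seating, seals, exhaust and any nitrogen purge, since a leak can cool or oxidize the film.
3. Map ramp and soak with a sensor wafer against the good module. If a cold area persists, test that heater zone. If temperature is uniform, check oxygen ingress.

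Use the second module meanwhile, and don't raise the setpoint. Requalify with a matching temperature map, a uniformly ordered blanket monitor and three etched wafers showing normal edge yield. Repeat the monitor after every cleaning.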